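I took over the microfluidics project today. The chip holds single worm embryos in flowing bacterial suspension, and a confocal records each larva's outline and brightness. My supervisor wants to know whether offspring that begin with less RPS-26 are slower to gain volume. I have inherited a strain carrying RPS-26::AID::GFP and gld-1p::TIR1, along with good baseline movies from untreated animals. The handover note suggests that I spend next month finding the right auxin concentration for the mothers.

That month could be wasted, since even 1 mM may not shift hatchling levels with *gld-1p*, and better optics won't change that. I need *sun-1p*, which also works in early embryos, so the cross comes first. Then I'll put L4 mothers on 250 µM IAA for a day and load their embryos into auxin-free channels. The driver comparison is thin, so I'll verify the dimming against untreated siblings. I shouldn't dismiss a loss of only a tenth or so. It slows growth, but I must record the first hours, before L1 larvae catch up.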